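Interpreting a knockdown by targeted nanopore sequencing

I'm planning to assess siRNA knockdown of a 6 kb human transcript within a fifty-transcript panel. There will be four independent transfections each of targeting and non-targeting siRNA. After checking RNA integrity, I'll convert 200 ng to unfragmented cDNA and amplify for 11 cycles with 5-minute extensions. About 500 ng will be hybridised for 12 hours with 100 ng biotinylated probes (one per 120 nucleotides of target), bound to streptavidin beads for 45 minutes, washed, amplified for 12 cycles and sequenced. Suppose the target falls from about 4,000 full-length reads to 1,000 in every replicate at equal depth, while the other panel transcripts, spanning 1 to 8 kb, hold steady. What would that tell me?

A 6 kb cDNA is long for 23 total PCR cycles with extensions of about five minutes, so it may be recovered less efficiently than shorter molecules. However, the target is the same length in both groups, and that handicap cancels when you compare it with itself. To mimic knockdown, long molecules would have to fare worse specifically in all four targeting samples. Your integrity check and the steady panel transcripts, which extend to 8 kb, argue strongly against that.

Capture should also remain proportional. You have roughly 2.5 pmol of probes against well under 1 pmol of total cDNA, only a small fraction of which belongs to the panel. Counting noise on 1,000 reads is about 3%, which is tiny beside a fourfold change.

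The result would therefore show that the siRNA reproducibly lowers the full-length target transcript by about 75%, leaving a quarter of the control level, with no evident effect on the other 49 transcripts. Normalise to those stable transcripts and report the mean and spread across the four transfections.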